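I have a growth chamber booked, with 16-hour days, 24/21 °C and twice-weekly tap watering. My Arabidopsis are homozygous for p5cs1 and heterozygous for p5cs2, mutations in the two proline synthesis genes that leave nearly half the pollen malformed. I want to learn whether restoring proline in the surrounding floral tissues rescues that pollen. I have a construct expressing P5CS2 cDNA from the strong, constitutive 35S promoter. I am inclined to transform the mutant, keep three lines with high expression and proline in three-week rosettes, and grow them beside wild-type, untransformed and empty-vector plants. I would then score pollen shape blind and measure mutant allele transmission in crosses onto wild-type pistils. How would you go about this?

The chamber conditions are ordinary for Arabidopsis. Drying between waterings could raise proline, but controls grown alongside share that fluctuation, so it should not imitate rescue. Insertion effects are also reasonably covered by three independent lines and the empty vector.

The larger uncertainty lies between selecting a three-week rosette and making pollen weeks later. After meiosis, half the microspores inherit p5cs2 and lack both enzymes, so they depend on proline from outside. They have no cytoplasmic connection to the parent and are fed through the locular fluid by the tapetum, which later degenerates. Although 35S is called constitutive, its activity changes as tissues differentiate, and it is weak or absent in the tapetum and developing pollen of Arabidopsis. Our best rosette lines could therefore make little extra proline where and when it is needed. Silencing as the plants age could widen that gap.

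Could proline simply arrive from the leaves or the anther's vascular tissue? Some might, but excess proline induces its own breakdown through proline dehydrogenase and inhibits P5CS, and delivery still requires transport across the anther wall. Leaf levels cannot establish that it arrives. If nearly half the pollen stayed malformed and the allele still failed to transmit, we could not tell whether surrounding proline is unable to rescue or whether we had never raised it. Blind scoring and crosses would not resolve this, since both depend on the same delivery. We can be quite sure of the promoter's limitation, and less sure how far transport would compensate.

We should build the test around P5CS2 driven by a tapetum-active promoter such as that of LTP12, keeping 35S only as a comparison. We should also choose lines by expression and proline in staged anthers, around the microspore stage, against untransformed mutant anthers. The planned controls, pollen scoring and crosses can then stay as they are, and a failure to rescue would tell us something about the pollen's need to make its own proline.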